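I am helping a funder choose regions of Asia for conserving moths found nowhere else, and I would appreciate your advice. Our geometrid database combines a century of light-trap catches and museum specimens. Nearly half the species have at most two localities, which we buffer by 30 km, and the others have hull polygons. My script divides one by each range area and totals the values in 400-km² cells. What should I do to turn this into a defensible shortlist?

Your biggest gain will come from changing the denominator. A moth caught once usually lives well beyond its buffer, but your script concentrates its whole contribution around the lamp. The funder could end up protecting a list of trapping stations.

1. Leave all species in and use 1/(A + 60,000), with range area A in km². The addition has to dwarf your 2,827-km² buffers, because the true ranges could easily span tens of thousands of square kilometers.
2. Total the weights and mark the best 10% of land.
3. Rerun with additions of 0, 5,000, 15,000, 30,000 and 120,000. Merely doubling a small value can reproduce the same false hotspots and look reassuring.
4. Use the least damping that dissolves most trap-centered dots but spares small centers with solid documentation. Overdoing it gives you little more than a species count. This inspection is essential, as 60,000 has not been validated against true ranges.
5. Overlay smoothed record density. Tell the funder which candidates coincide with heavy collecting and which come and go with the constant.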